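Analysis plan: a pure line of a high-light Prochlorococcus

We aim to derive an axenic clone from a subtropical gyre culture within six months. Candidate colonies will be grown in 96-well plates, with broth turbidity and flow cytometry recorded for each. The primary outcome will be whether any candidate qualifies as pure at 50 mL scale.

Because heterotrophs often persist through pour plating, our first attempt will use filters over helper bacteria.

The inoculum must contain under 50% heterotrophs. Plates will hold Pro99 seawater, 0.3% low-melting-point agarose, 6 mM bicarbonate, 1 mM fresh sulfite and 100,000 Henriciella/mL. Twelve 10 µL aliquots at 125 cyanobacteria/mL will be dried completely on an overlying 0.2 µm polyethersulfone membrane, then incubated sealed for four to six weeks. Controls will comprise a pour plate and spots ranging up to undiluted.

Numerous colonies from the sparsest spots will be screened. A pass means clear marine broth after three days and no SYBR Green-positive cells lacking chlorophyll, both before and after scale-up. Contaminated candidates get a second round.

Is success assured? No. In Prochlorococcus, this method is established for clean clones only in clade LLIV. Among high-light strains, MED4 fails over Henriciella and MIT9312 grows only undiluted.

If growth is confined to controls, we will try another helper, preferably from the source culture, an unproven remedy. If that fails, or nothing grows, we will move to liquid dilution.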